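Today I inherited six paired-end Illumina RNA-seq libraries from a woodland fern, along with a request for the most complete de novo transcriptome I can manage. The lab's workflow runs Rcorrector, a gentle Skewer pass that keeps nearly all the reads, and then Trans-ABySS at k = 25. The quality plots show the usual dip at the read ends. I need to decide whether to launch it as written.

Is the gentle pass safe? It would worry me with SOAPdenovo-Trans at k = 25, where it can cost about half the BUSCO recovery and I would want a Q15 sliding window after correction. But these reads are going into Trans-ABySS, which tolerates light trimming and usually finds slightly more genes with it. Cutting harder would trade a little completeness for tidiness, and completeness is what I was asked for. I'll launch the workflow unchanged and run the routine BUSCO check afterwards.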